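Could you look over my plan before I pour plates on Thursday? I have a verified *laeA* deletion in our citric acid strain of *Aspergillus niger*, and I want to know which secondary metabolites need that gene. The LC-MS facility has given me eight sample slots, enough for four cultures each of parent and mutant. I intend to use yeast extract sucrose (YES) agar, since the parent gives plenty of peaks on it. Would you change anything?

Pour Czapek yeast autolysate (CYA) agar for all eight cultures. YES lets *A. niger* make asperrubrol, atromentin and JBIR86 without LaeA, so you could score them as independent even though they require it on CYA. Switching should cost you only a couple of compounds.

Grow both strains for seven days at 25 °C in the dark, extract three plugs per plate, and compare peak areas. Check that the parent makes each compound you score, and describe any losses as dependence on CYA. Save YES for cataloging what your strain can produce.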